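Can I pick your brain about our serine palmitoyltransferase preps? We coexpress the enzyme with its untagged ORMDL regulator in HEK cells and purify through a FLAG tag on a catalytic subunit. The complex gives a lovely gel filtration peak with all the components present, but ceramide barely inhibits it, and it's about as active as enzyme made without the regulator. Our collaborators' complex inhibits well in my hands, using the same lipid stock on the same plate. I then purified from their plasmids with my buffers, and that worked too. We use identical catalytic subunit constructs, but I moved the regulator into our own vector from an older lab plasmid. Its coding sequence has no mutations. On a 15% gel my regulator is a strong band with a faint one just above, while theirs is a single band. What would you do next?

I'd sequence your ORMDL plasmid from the promoter through the downstream junction, looking for bases carried over ahead of the start codon. My best bet is that a short cloning remnant makes most ribosomes start at a downstream methionine (Met17 in human ORMDL3, losing about 1.8 kDa). The strong band would then be truncated protein and the faint upper one full length. ORMDL's N terminus is needed for ceramide inhibition but not assembly, which fits your well-behaved but unregulated complex.

Run both preps in adjacent lanes, ideally on a Tricine gel. If their band matches your faint upper one, that supports truncation. If it matches your strong band, look for an upstream in-frame start or leftover tag sequence, although a minor extended species alone wouldn't explain losing most inhibition. A gel can't prove where translation starts, but intact mass or N-terminal peptide mapping would establish what each band is.

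Then rebuild without the inherited bases, copying their upstream sequence exactly or using a forward primer with only a clamp, cloning site, Kozak element and the start of the coding region. Keep the native second codon and leave the N terminus untagged, since even the alanine often introduced by Kozak optimization can nearly abolish inhibition. Also make a control that deliberately starts at the internal methionine. Compare old, repaired, truncated and collaborator plasmids in small FLAG preps alongside enzyme alone. The repaired version should give a single band above the truncated control and restored inhibition across a ceramide titration.

If the doublet persists, mutate the internal methionine to leucine and recheck regulation. Meanwhile, use their ORMDL plasmid to keep the experiments moving.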